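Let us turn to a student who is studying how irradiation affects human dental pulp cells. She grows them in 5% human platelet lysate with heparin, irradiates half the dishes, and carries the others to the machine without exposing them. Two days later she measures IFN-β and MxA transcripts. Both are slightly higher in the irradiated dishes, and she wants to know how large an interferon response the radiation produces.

Before accepting that the response is small, ask whether her sham dishes were resting. Platelet lysate can itself turn on the interferon pathway. Suppose radiation adds nine units of signal. On a baseline of one, she sees tenfold induction, but on a baseline of nine she sees twofold. Primed cells might instead overreact, and controls grown only in lysate reveal neither bias. Nor can she trust dilution, since signalling can persist at 2.5%.

She should move cells into 10% fetal bovine serum, or FBS, without heparin, trying two or three passages first. Then she compares unirradiated cells in lysate, FBS and FBS plus heparin, at equal density and at her two-day timepoint. She measures phospho-STAT1, total STAT1 and both transcripts in three independent cultures. Remember that every 2^(−ΔΔCt) must use the FBS control, because otherwise each baseline becomes one by definition.

When the FBS baseline stays low and the cells respond to interferon and transfected poly(I:C), she repeats the irradiation in FBS. The evidence comes from just one glioblastoma line, so if her baselines are equally low and responses similar, she may keep the lysate.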